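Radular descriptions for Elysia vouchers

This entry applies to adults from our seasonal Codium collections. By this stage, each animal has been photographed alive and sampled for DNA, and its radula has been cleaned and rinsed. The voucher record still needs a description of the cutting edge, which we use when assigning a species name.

1. Mount the radula sideways and number from the active tooth, so that scores have positions.
2. Image every accessible, fully formed edge in both limbs by scanning electron microscopy. Old descending teeth can have denticles despite a smooth active tooth.
3. Mark each tooth denticulate, smooth or unscorable. Tilt first, because angles can conceal denticles.
4. Record denticulate over scorable teeth per limb, so that coverage is visible.
5. Report and illustrate any mixture, and use additional characters for naming, because a feature that varies within one animal cannot alone distinguish species.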